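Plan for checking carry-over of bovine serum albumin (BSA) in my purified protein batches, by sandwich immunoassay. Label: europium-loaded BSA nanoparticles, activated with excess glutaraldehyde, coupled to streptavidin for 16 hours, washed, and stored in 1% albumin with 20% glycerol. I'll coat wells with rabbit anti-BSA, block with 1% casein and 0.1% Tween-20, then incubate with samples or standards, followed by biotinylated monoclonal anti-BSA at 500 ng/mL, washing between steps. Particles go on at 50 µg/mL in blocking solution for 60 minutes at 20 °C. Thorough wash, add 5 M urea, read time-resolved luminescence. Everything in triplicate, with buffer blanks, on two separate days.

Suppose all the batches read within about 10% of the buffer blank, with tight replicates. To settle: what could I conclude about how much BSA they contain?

A sandwich assay assumes that the label stays in the well only through the analyte and detection antibody. Albumin particles satisfy that for most targets, because albumin is irrelevant to the antibodies. Here, though, your label is made of the analyte, and the wells are coated with an antibody against it.

Glutaraldehyde and streptavidin will mask some epitopes, but a rabbit polyclonal recognises many, and each particle presents numerous copies for multivalent binding. Masking would have to be nearly complete to prevent direct capture, which is unlikely. At 50 µg/mL, the particles vastly outweigh trace BSA and will probably bind blank wells strongly. Sample BSA may add a little signal through biotin, or reduce it by occupying capture sites. The storage albumin, if bovine, adds free competitor for those sites. It could lower the background, but would leave the response dependent on an uncontrolled competition.

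Residual aldehydes could also make the particles sticky. However, storage in 1% albumin should consume most of them, and casein and Tween should suppress much of the remaining adhesion. That is probably minor beside specific antibody binding, which blocking and washing will not remove.

You therefore could not conclude that the batches are low in BSA, or assign an upper limit from their closeness to the blank. Most likely the blank is high and the standard curve flat or badly compressed, so clean and contaminated batches would read alike, with tight replicates. Check the standards, and compare particle binding to anti-BSA and non-immune rabbit IgG wells without sample or detection antibody. Then switch to europium-chelate streptavidin or streptavidin-HRP in albumin-free diluents, checking that the casein and antibody stocks are also free of BSA. Report a limit only once the standards respond and BSA spiked into each batch is recovered.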